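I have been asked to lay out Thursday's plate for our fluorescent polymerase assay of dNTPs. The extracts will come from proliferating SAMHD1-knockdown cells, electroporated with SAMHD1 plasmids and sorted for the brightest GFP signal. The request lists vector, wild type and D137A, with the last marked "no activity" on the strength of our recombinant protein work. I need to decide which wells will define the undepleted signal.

Those wells need an enzyme that cannot hydrolyze dNTPs inside a cell. D137A has an activation defect, but its catalytic residues are intact, and I am collecting the highest expressers. Regulatory mutants can deplete pools when overexpressed despite looking dead after purification, so I expect it between vector and wild type.

I will add the active-site mutant D207N, match its expression by blot, and confirm that it reads like vector. Those two will define the undepleted signal, while D137A goes among the unknowns. Since labs disagree about this behavior, I will test a few wells first.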